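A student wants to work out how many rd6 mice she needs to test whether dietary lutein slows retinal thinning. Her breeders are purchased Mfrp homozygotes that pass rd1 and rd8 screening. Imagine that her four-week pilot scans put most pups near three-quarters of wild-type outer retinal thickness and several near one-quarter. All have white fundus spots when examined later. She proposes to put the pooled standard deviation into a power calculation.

**1. How can one colony produce two such groups?**

Two carriers of a second recessive mutation produce about one-quarter homozygous pups. Her pattern fits Pde6b rd10, which commercially sourced rd6 colonies can harbor. Its homozygotes lose the outer nuclear layer by six weeks, yet still develop spots. Screening for rd1 examines exon 7 and misses rd10 in exon 13.

**2. Why not just use more mice?**

Mixing these genotypes inflates both the variance and the apparent severity. Required group size scales with variance, so she would use extra animals while still measuring a mixture of two diseases. Scanning at four and six weeks is a workable way to pick out homozygotes, but leaves carriers unidentified.

**3. What should come before the calculation?**

She should Sanger sequence exon 13 in the breeders and thin pups, reading c.1678C>T on the coding strand. Thin pups that are not T/T need testing for other alleles. If breeders carry T, she should first try replacing them with C/C mice. She should then calculate group sizes from the variance among offspring of C/C pairs.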